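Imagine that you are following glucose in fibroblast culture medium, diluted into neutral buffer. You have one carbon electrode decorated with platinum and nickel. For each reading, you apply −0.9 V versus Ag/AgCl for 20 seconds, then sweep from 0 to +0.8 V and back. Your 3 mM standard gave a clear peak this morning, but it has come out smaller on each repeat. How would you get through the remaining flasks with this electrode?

Many of you will see platinum and want to oxidize the residue away. But look at the division of labor. Platinum makes hydroxide during the pulse, while nickel, as NiOOH, oxidizes glucose. It is the nickel you must clean.

After every sweep, hold at −0.2 V for 60 seconds in the same unstirred solution. Then replace the solution and begin your next pulse.

Why go mildly negative? The product, gluconolactone, hydrolyzes to gluconate, an anion thought to cling to oxidized nickel and let go at such potentials. Even 0 to +0.2 V makes reuse worse. And your −0.9 V pulse won't do the job for you, possibly because it drives the adsorbed product into further reactions. The gentle hold has to come first.

The mechanism is unproven and the setting is only a starting point. Repeat your highest standard on separate electrodes, with no hold and with holds around −0.2 V, and keep whichever drifts least in raw current. Check blanks and spike recovery, recalibrate, and then return to your flasks.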